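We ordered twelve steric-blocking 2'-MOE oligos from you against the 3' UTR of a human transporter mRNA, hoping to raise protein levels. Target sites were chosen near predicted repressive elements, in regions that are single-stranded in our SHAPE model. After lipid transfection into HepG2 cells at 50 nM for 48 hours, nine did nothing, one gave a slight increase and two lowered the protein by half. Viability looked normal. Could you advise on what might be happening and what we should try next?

Most likely, the predicted elements exert little repression in HepG2 cells, since accessibility only suggests where an oligo can bind. The two inhibitory oligos may displace a stabilizing protein, disturb polyadenylation or act off target. Uniform 2'-MOE oligos should not recruit RNase H.

First, confirm delivery with a validated splice-switching control. Retest the three active oligos at 10, 30 and 100 nM alongside mismatch controls, measuring mRNA and protein at 48 and 96 hours, since transporters can turn over slowly. Reduced mRNA suggests destabilization, while unchanged mRNA points to translation.

Before ordering more, confirm which UTR isoform your cells express and map repression with luciferase reporter deletions, then tile oligos across any hits. If none emerge, consider targeting an upstream open reading frame or nonproductive splicing event.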